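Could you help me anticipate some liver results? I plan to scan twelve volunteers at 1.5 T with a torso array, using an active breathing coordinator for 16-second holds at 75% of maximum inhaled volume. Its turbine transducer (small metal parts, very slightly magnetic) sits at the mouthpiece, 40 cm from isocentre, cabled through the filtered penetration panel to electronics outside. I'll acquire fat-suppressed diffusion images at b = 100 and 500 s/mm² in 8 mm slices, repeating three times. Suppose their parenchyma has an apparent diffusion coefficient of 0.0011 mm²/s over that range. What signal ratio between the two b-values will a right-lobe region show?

Let's start with the decay. Our b-values differ by 400 s/mm², and multiplying by 0.0011 mm²/s gives an exponent of 0.44. Perfusion needs no further correction, since our coefficient already describes this range.

Could the transducer distort that? A small magnetic part's field falls with distance cubed, so even a rough 100 ppm disturbance at 1 cm becomes about 0.004 ppm at a liver 30 cm away. That is around 0.2 Hz, against a fat–water separation of 220 Hz and echo-planar bandwidths of tens of hertz per pixel in the phase direction. Neither fat suppression nor geometry should suffer.

What about radiofrequency noise? The electronics are outside and the cable is filtered, so we expect little. If our signal-to-noise ratio is roughly 20 at b = 100, it is about 13 at b = 500, where magnitude bias is below 1%. Noise would have to rise around fourfold to shift the ratio by a few percent.

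So we expect S(500)/S(100) = exp(−0.44), or about 0.64, in a right-lobe region clear of large vessels, with the same echo time for both images. That is a 36% signal drop, or about 1.55 with the ratio inverted.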